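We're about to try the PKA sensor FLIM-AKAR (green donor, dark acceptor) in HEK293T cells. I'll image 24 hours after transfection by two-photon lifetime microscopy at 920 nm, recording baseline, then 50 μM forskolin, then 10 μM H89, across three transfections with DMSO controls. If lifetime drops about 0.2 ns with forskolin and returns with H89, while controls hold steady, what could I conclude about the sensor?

You could conclude that FLIM-AKAR works in your HEK293T cells as a reversible reporter of PKA activity, with a response of about 0.2 ns to strong stimulation.

Forskolin activates adenylyl cyclase, raising cAMP and activating PKA. Once phosphorylated, the sensor folds so that donor and acceptor come closer, increasing FRET and shortening the donor lifetime. H89 inhibits PKA, allowing phosphatases to reset the sensor. Both changes go in the expected direction, and 0.2 ns is a reasonable size for this kind of sensor and well above typical measurement noise with adequate photon counts.

Could the drugs be changing the lifetime directly? Forskolin does not absorb or fluoresce appreciably in the donor's range, and the donor chromophore is shielded inside its protein barrel. Micromolar concentrations are also far too low for collisional quenching during an excited state lasting only a few nanoseconds. To mimic your result, two unrelated compounds would need to produce opposite artefacts of matching size, each in the direction predicted by its pharmacology. That is very unlikely, and the steady DMSO controls account for solvent effects, drift and repeated imaging.

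Reproduced across three transfections, the result also shows that the sensor has room to respond from baseline and is readily dephosphorylated. You can go ahead with it, using the forskolin response as the reference for near-maximal activation under these imaging conditions.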